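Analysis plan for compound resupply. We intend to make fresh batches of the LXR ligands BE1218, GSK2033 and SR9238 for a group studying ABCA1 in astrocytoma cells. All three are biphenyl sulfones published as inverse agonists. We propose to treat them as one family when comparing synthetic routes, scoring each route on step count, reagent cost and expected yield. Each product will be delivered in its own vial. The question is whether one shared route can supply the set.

The compounds will be grouped by scaffold. That grouping fails when the goal is to predict transcription, because BE1218 partially activates an ABCA1 reporter in CCF-STTG1 cells whereas GSK2033 and SR9238 suppress it. Biological groups therefore need each ligand's measured direction relative to vehicle. Route selection, however, depends only on structure, and a compound's effect on cells has no bearing on how it is made. We will identify common intermediates, total the steps and costs for each candidate route, and adopt the cheapest shared route that gives adequate yields of all three.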